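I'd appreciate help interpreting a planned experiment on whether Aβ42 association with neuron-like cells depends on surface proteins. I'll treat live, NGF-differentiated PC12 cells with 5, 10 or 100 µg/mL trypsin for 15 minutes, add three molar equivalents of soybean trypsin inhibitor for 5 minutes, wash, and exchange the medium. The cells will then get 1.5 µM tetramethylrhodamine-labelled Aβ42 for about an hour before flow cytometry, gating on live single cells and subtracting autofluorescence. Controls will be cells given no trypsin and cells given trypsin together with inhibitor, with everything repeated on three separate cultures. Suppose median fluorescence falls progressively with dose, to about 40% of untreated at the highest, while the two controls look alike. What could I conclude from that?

The matching controls indicate that the decrease requires active trypsin, since exposure to inhibited enzyme has no effect. The remaining question is what the trypsin cleaved.

Aβ42 contains trypsin sites, so leftover enzyme could lower the signal by digesting the probe. However, the highest dose is about 4 µM, and it meets a threefold excess of a tight-binding inhibitor for five minutes before being washed away. Roughly nanomolar free enzyme or less should remain before washing, and washing and medium exchange should reduce that by further orders of magnitude. This is very unlikely to destroy most of 1.5 µM peptide in an hour. The normal signal in the trypsin-plus-inhibitor control also supports effective inhibition.

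Trypsin could alternatively damage cells or strip neurites, leaving less membrane per event. Live, single-cell gating removes the main damage artefact, and these doses are mild compared with the 500 to 2,500 µg/mL used for passaging. Shape changes would have to remove over half the measured binding surface to explain the result, which is unlikely when cytometry mostly measures cell bodies in every group. The scatter data would help reveal any large shift.

The result would support the conclusion that much of Aβ42 association with these cells, about 60% at the highest dose, depends on trypsin-sensitive surface proteins. Association here includes both surface binding and uptake during the hour, and the proteins could act directly or indirectly. The remaining 40% need not be protein-independent, because it could involve resistant, incompletely cleaved or replenished proteins as well as lipids.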